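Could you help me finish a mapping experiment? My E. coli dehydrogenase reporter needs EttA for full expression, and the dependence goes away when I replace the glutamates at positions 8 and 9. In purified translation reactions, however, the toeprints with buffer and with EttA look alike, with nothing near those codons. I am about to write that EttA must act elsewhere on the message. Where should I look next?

Writing that could discard the correct site. Ribosomes probably fall off at such glutamates, and departed ribosomes leave no toeprint.

Stay with this region and add EttA-EQ2, which cannot hydrolyse ATP and can hold those ribosomes in place. Translate the native template and a version with both glutamates changed to glutamine, each with buffer, 5 µM EttA or 5 µM EttA-EQ2. Expect the mutant to trap some ribosomes at initiation while others travel onward. An internal EttA-EQ2 band supports your site only if it vanishes from the glutamine template's EttA-EQ2 lane.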